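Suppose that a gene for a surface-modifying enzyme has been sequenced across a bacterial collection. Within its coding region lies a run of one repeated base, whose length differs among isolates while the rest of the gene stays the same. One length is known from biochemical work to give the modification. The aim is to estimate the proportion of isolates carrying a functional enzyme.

Keep every untested in-frame length out of the active count until it has been assayed. The reason follows from what slippage does to the protein. Let r be the proven length, n an observed length, and d = n − r.

When d = 0, the protein is unchanged, so predict ON. When d is not divisible by three, downstream codons are misread, so predict OFF unless the shift comes late enough to spare function. When d = 3k for a nonzero integer k, the protein gains or loses |k| residues. Scoring by frame alone assumes this is harmless, yet one additional glycine can eliminate detectable activity. That is known from only one enzyme, so these alleles are unresolved.

With A isolates ON and U unresolved among N, anywhere from none to all of U may work. The predicted fraction thus lies between A/N and (A + U)/N, and frame scoring overcounts by up to U/N.

Narrow the interval by testing several independent isolates per unresolved length against active and frameshifted controls, verifying tract length and acceptor presence. Assign ON where product consistently appears and OFF where it consistently does not.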